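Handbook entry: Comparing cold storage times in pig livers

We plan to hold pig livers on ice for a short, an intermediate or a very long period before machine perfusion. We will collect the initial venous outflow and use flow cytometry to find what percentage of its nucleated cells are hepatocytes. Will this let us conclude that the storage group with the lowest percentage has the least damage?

It will not support that conclusion alone. In cold-stored rat livers perfused at 21 °C, the hepatocyte percentage in the initial outflow is about eightfold lower after 72 hours of storage than after 24, so the worse organs look better. In pigs, treat this as a risk to check before ranking anything.

1. Set up fresh controls and a few livers with known moderate and severe injury. You need a known order against which to judge the assay.

2. Collect the first effluent separately, then recirculate clean medium, so that each liver gives two samples. The rat procedure diverts 100 ml, then recirculates 400 ml of oxygenated, supplemented Williams Medium E through the portal vein for 3 hours at 21 °C. Pressure rises to 5 mmHg over 30 minutes, with flow capped at 25 ml/min. That complete procedure orders rat groups correctly. Pig organs need their own volumes and flows, so fix these beforehand.

3. In both samples, count whole, nucleated ASGR1-positive cells without leukocyte or endothelial markers, using antibodies that work in pigs. This gives one consistent definition of a presumed hepatocyte.

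4. Record absolute counts and aspartate aminotransferase (AST) alongside percentages. A percentage also moves when other cells change in number, and AST gives a separate view of injury.

5. Compare the moderate and severe groups to see whether the early sample misleads. If its percentage reverses but its count does not, other cells are diluting the hepatocytes. If both reverse while early AST is higher in the severe group, the early count is missing real injury.

6. Choose the sample by how it orders groups, since individual livers can scatter widely. If the early sample reverses and the recirculated one restores the known order, run the main comparison on recirculated perfusate.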